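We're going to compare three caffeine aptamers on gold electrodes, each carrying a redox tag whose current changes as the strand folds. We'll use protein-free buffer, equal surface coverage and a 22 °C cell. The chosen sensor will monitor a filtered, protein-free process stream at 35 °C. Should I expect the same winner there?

Protein fouling is the usual fear with electrodes, but neither of your liquids contains protein. I'd look instead at ranking different molecules under one condition and using them under another. Each has its own useful range, and the test rewards those that overlap it. Bacterial mutants can similarly seem to have lost indole's protection against antibiotics when they merely need a different dose. Your fixed dose is the cell temperature, so you might reject the best aptamer for the warm stream.

On organic transistors, cortisol aptamer signals can go silent or switch direction with temperature despite continued binding, probably because refolding changes. Your tag also reports shape, so I suspect a similar risk, although it needs checking. Titrate three electrodes per aptamer at 22, 28, 35 and 37 °C, with nonspecific DNA controls and separate blanks. Assign polarity at each temperature, and choose a sensor whose response is strong and consistent around 35 °C.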